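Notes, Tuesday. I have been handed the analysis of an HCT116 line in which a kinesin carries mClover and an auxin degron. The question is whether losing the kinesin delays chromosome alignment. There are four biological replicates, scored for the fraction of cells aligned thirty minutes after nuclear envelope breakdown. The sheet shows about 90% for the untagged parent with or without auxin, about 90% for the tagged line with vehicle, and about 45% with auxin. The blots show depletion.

Do I need a different line? A fluorescent degron causes trouble when the fusion is already too weak for the assay, so that the vehicle control resembles a knockdown and the auxin effect shrinks. That would show up as vehicle-treated cells aligning worse than the parent. Here they match in this very assay, and auxin does nothing to the parent. I will keep the line and compare auxin with vehicle as usual. The effect is 1 − 45/90, or about half. I'll calculate it for each replicate and report the mean and its uncertainty.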